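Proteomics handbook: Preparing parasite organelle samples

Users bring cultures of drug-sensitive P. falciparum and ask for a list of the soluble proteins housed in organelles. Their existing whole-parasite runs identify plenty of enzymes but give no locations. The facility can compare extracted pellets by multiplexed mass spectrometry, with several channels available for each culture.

1. Request synchronized trophozoites (30–34 h, normal sodium), which KAE609 can sensitize to saponin.
2. Allocate channels to vehicle, 100 nM and 1 µM, treating for 2 h before 0.05% saponin and washing.
3. Prevalidate the saponin for drug-dependent aldolase release. Investigate lot and staging before escalating doses, since either can block release.
4. Select candidates from EXP2-normalized retention at 1 µM. Aldolase-free pellets from weaker treatments can still hold cytosolic enzymes, creating false hits.
5. Verify candidates by imaging, because this dose is unproven across proteomes, especially for large complexes.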